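Dear student,

It is easy to conclude that a sugar chain has no terminal galactose when a galactose-removing enzyme leaves it intact. But zebrafish egg chains can carry a galactose-on-galactose tip that resists the usual bovine enzyme, however well the standards digest.

Likewise, some amyloid dyes stain the plaques of one inherited prion variant but leave another's cores unlit, possibly owing to a different filament shape. Those cores are amyloid nonetheless. Each reagent is choosier than its job description suggests.

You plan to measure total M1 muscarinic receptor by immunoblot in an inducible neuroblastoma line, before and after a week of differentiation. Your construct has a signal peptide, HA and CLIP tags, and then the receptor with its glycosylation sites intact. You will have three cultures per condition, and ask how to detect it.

Your target also comes in several varieties, and any that your reagent passes over will be missing from the sum. Mature receptor could be your resistant chain or unlit core, in which case better maturation after differentiation would look like falling expression.

I suspect this because anti-HA can miss most of a similarly tagged M3 receptor, namely its mature, N-glycosylated form, even on denaturing blots. We don't know why, or whether M1 follows suit. Use anti-SNAP/CLIP, and trust anti-HA only if it gives the same pattern on identical lysates. Include parental cells, and add about 6 µM tunicamycin to one culture throughout induction. The band that yields to a faster one is the mature form. Add it to the immature band and normalise to loading.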